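Whenever detection needs a second thing to happen, the first can happen unseen. Take BioID, where an enzyme attached to one protein tags its neighbours with biotin. Being close isn't enough: the neighbour must also accept the tag. Some barely do, possibly for lack of exposed lysines, and so true neighbours get struck off.

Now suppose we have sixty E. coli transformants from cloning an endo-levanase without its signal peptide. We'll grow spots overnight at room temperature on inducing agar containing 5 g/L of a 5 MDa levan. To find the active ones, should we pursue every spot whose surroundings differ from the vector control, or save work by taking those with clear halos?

Clearing, too, carries a second condition that can hide the first. Cutting levan corresponds to being a neighbour, and breaking down the longer fragments probably corresponds to accepting the tag. Demand both, and you could reject even very active clones.

But unlike a faint band, this miss leaves its own mark, which no analogy would predict. Partly digested levan agar can turn cloudier. Expressing cells can give a broad turbid halo, whereas concentrated pure enzyme clears a centre and leaves a turbid rim.

So take the first route, recording cloudy and clear zones separately. Then confirm by thin-layer chromatography of agar plugs. You want a ladder of oligosaccharides from the zone, and none from distant or control agar.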